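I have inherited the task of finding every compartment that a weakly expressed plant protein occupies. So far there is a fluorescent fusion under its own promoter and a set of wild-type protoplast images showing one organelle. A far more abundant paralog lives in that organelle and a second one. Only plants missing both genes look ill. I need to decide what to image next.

The genetics suggests redundancy, so my protein might reach the second organelle without being visible while its paralog is around. Brighter illumination would not settle that.

My priority is to put the own-promoter fusion into the paralog's verified knockout and wild type simultaneously, then image them identically with a marker for that organelle. I will also test a strong-promoter fusion in wild type. If both reveal the second site, I will list it with those conditions attached. If only overexpression does, I cannot rule out mistargeting.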